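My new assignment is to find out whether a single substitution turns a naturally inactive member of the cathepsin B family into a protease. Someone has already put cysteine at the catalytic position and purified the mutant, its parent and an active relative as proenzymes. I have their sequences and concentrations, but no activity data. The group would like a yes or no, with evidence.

The parent is inactive in nature, so the nucleophile is unlikely to be its only unusual residue. The mutant could cut substrate while binding E-64 poorly, escaping DCG-04 labeling and rapidly consuming itself. A long activation followed by a demand for complete inhibition could give me a false no. I need a prompt comparison with an identically prepared parent.

I will begin with an alignment. Without Glu245, Z-Arg-Arg-AMC may mislead me. Altered His110, His111 or Asp224 would make me wary of CA-074 and exopeptidase tests.

Timing needs the most care. I will run a time course on immobilized pepsin at pH 4 and room temperature, crowding the early points because activity may peak within minutes. Each aliquot gets 10 µM pepstatin A and a spin to remove beads, then goes straight into the reader.

My starting mixture is about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT in 200 µL of citrate-phosphate buffer. I will fit initial slopes from thirty-minute reads at room temperature, varying pH in case the optimum has shifted. Besides the parent, I need substrate alone, a pepsin-only mock, untreated proenzyme and the active relative.

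For E-64 and CA-074, I will cover 0.01 to 100 µM with fifteen-minute preincubations. Vehicle controls wait equally long to account for decay. Dividing each blank-corrected inhibited slope by the blank-corrected vehicle slope gives residual activity.

My answer is yes if cleavage repeats, grows with processing and enzyme concentration, and is absent from parent and mock. I will back that up with protein digests containing pepstatin and a second preparation. I also need processed parent visible on a gel, since a destroyed control proves nothing. A similarly active parent would point to contamination.

Poor inhibition or labeling would not reverse a yes. These expectations rest on little evidence and the structural explanations are inferred, so my titration may well show ordinary sensitivity.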